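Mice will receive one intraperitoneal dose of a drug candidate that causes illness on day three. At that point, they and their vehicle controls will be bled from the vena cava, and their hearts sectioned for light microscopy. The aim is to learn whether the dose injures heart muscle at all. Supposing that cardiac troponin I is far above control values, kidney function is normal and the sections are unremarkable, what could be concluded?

Model answer: The design takes one reading long after the trigger, which risks missing a response that has already receded. Cardiac markers can peak while mice look well and return to normal by illness, probably as leakage wanes, despite continuing damage. Laboratories report different durations, so a negative result would have needed checking at about 24 and 48 hours.

However, a missed peak can only make injury look smaller. It cannot create an excess over identically bled controls. Troponin may well have been higher earlier, but the question is whether injury occurs, and a higher peak would give the same answer. The sections do not contradict this, since light microscopy can look normal in mice with high markers.

The dose injures heart muscle, and no further sampling is needed to say so.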